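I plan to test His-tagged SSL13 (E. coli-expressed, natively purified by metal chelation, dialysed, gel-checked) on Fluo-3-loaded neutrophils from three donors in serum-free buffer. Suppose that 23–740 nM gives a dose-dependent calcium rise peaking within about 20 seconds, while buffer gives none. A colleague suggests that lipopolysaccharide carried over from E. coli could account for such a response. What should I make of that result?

I picture the neutrophil after isolation, dye loading and washing, waiting in serum-free buffer. Handling may have primed it a little, but adding buffer leaves its calcium flat. Then the protein preparation arrives and calcium peaks within 20 seconds. That is how the cell responds when a chemoattractant receptor activates a G protein and phospholipase C, releasing stored calcium.

What would it experience if lipopolysaccharide were the active ingredient? Some is probably present, since metal chelation and dialysis do not reliably remove it and an ordinary protein gel would miss it. It would also rise with protein dose. But without serum, the cell has little LPS-binding protein to deliver it to CD14 and TLR4. Even when engaged, that pathway produces priming and adhesion changes over many minutes, and it is a poor trigger of immediate calcium release. Lipopolysaccharide would have to act uncharacteristically fast under unfavourable conditions, so I find that explanation unlikely.

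Bacterial formyl peptides fit the timing better, because the cell detects them within seconds at nanomolar concentrations. However, small free peptides should wash through the column and be depleted again by dialysis. For activity near 23 nM protein, even a potent one would need to persist at very roughly one molecule per hundred of SSL13. That would probably require tight binding during purification followed by release in the assay, and nothing here suggests it.

I would read the result as good evidence that SSL13 triggers calcium signalling in neutrophils, most likely through a G protein-coupled receptor, and tell my colleague that the speed and serum-free conditions argue strongly against lipopolysaccharide. An unrelated His-tagged protein purified identically would be an inexpensive confirmation, but I would go ahead and look for the receptor, starting with selective chemoattractant receptor antagonists.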